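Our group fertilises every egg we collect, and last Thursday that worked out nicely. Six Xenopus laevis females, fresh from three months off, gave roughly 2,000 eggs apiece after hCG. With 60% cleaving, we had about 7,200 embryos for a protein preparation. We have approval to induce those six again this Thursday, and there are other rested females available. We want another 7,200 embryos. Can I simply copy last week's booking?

Best answer: The detail that matters is that you already use every egg, so you have no surplus to cover poorer fertilisation. Females induced again a week later generally produce a full-sized clutch, but a smaller fraction of it may divide.

Keep 2,000 eggs per female in your estimate and multiply the earlier cleavage proportion by 0.65. That gives 6 × 2,000 × 0.65 × 0.60, or about 4,700 embryos, leaving you some 2,500 short. Extra dishes for those six will not help, because there will be nothing to put in them. Keep the same dishes per animal and add females. A rested one should supply about 1,200 embryos, so book three more, within your approval.

Dish each clutch separately and check the first divisions promptly, as individual frogs are very unpredictable. The evidence for steady egg output is stronger than that for reduced cleavage, and your loss may be milder. Use the same sperm for all nine, and compare the returning and rested animals over several rounds to see what happens in your colony.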